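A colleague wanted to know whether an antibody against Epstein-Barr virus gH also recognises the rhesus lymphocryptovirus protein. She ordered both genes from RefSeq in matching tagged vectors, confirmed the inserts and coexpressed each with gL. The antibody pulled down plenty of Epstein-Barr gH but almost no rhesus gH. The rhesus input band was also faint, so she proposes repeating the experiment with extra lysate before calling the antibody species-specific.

A synthetic gene inherits every mistake in its database source, even when the insert verifies perfectly. RefSeq rhesus gH has a probable in-frame assembly error near residue 614 that removes a cysteine and sharply reduces expression. This pull-down therefore cannot establish specificity, and extra lysate cannot mend the protein. She should align her construct with the independently resequenced strain and several homologues, inspect each differing residue, and rebuild the supported version. After comparing both versions with Epstein-Barr gH at equal total protein, she can retest binding using the corrected one.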